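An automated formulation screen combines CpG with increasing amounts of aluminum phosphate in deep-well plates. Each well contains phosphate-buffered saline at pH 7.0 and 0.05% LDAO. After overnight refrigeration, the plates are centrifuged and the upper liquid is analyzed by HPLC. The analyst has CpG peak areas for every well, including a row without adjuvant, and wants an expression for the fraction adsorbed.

Start from mass balance. Total CpG, T, divides into dissolved material, S, adsorbed material, B, and other losses, P. Peak area measures only S, so

1 − S/T = (B + P)/T.

This equals the adsorbed fraction only if P is zero. However, 0.05% LDAO can remove CpG at neutral pH without cloudiness, probably by precipitation. With negatively charged aluminum phosphate, B should be small, making P the first suspect.

The adjuvant-free row gives C = T − P₀, where P₀ is its own loss. Normalizing to it yields

1 − S/C = (B + P − P₀)/(T − P₀).

Because the two losses need not match, this can err in either direction.

Therefore, measure T in identically processed wells lacking both LDAO and aluminum. Calculate recovery, C/T, and lower the detergent until it equals one within replicate error. Only then repeat the screen, report 1 − S/C and fit isotherms.

Support for this detergent effect is thin and inconsistent between laboratories, so let C/T establish whether your plates are affected.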